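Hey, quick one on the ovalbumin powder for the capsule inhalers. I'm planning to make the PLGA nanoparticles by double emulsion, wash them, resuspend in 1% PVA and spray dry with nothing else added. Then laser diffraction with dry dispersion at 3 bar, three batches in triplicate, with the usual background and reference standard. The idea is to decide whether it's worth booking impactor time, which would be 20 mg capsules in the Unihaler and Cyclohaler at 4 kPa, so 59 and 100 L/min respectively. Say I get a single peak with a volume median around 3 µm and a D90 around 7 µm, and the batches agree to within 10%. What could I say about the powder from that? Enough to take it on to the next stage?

The main thing to weigh is that dispersion at 3 bar is more forceful than a capsule inhaler at 4 kPa. A fine, carrier-free powder can separate well in the sizer yet leave agglomerates or material in the capsule, particularly if the PVA has picked up moisture. That could lower the delivered fine fraction considerably, but it is exactly what the impactor will measure, so it doesn't undermine your screen.

Diffraction also gives geometric size, whereas deposition depends on aerodynamic size, which scales roughly with the square root of particle density. Solid PLGA and PVA are around 1.2 to 1.3 g/cm³, and spray-dried particles may be hollow or porous. Densities of 0.5 to 1.3 g/cm³ would put your median at roughly 2.1 to 3.4 µm aerodynamically. Pushing it beyond 5 µm would take a density near 2.8 g/cm³, which these materials can't reach.

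So yes, that would be enough to book the impactor. You could say the process reproducibly gives a powder that disperses at 3 bar into a single population of a size suitable for inhalation, with 90% of its volume below about 7 µm. Those particles would be the dried composites of nanoparticles and PVA, so the result doesn't address nanoparticle redispersion or ovalbumin integrity. Testing both devices at the same 4 kPa pressure drop is the appropriate next step, and will give you emitted dose, fine particle fraction and mass median aerodynamic diameter.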